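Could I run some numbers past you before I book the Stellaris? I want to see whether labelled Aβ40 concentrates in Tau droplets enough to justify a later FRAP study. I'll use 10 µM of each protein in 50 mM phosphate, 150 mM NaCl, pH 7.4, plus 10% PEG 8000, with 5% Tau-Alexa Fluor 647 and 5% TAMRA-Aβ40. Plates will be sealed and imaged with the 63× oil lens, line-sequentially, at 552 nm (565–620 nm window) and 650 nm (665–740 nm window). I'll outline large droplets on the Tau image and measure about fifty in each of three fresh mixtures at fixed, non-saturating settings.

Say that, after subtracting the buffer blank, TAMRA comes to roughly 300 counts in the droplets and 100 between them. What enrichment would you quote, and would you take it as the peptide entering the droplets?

We have 300 over 100, or threefold, so let's ask what else could supply those extra 200 counts.

Could it be Tau's dye? Alexa Fluor 647 absorbs a little at 552 nm, and it will be concentrated in the droplets, but it emits almost nothing at 565–620 nm. Line-sequential scanning also keeps the 650 nm excitation out of the TAMRA measurement. Leakage would have to provide most of the excess, which is implausible with these windows. One Tau-only well will put a number on it.

Next we ask what the label does besides report. TAMRA is an aromatic dye that could add some affinity for the droplets, and labelling only 5% doesn't remove that, because those are the molecules we see. This limits extrapolation to unlabelled Aβ40, but our question concerns the labelled peptide. Free dye would have to be a substantial contaminant or partition very strongly to explain the signal, which is unlikely with purified conjugate. Energy transfer to Alexa 647 would dim TAMRA inside, making our estimate conservative.

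Then we have the surroundings. Phosphate and salt set the charge screening, and PEG promotes association, so the number belongs to this buffer. Sealing limits evaporation. Aβ can stick to the plate or aggregate, but adsorption mostly depletes the pool feeding both phases, and fresh mixtures limit aggregation. A coating would show as a rim or a bright floor, and aggregates as puncta. With large droplets, we can focus through their middles, above the glass, and distinguish these from an evenly filled interior with little optical blurring.

We would quote about threefold apparent enrichment of TAMRA-Aβ40, as a fluorescence ratio, and with filled interiors we would take it as the labelled peptide entering the droplets. That is enough to justify the FRAP study, so go ahead and book the Stellaris.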